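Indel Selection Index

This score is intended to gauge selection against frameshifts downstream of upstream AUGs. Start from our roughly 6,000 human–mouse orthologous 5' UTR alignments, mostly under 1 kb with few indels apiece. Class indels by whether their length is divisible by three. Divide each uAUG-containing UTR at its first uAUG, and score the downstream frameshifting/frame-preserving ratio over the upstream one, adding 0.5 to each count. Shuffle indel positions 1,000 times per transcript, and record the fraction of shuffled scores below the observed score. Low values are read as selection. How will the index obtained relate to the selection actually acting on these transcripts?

Unequal segment lengths affect the raw score, because the 0.5 pseudocount pulls a sparsely populated segment's ratio towards one. However, the shuffles retain the same split and pseudocount, so the null distribution already includes that effect. The larger difficulty is how the observed score is ranked within it.

With few indels, a transcript has only a handful of possible scores, and many shuffles tie exactly with the observed one. Counting only those strictly below treats every tie as evidence for selection. A transcript without indels scores one in every shuffle and receives an index of zero, apparently the strongest selection possible.

Removing such transcripts is not enough. Consider a neutral UTR split in half, with one frameshifting indel. If the indel is upstream, the score is one third, no shuffle is lower, and the index is zero. If it is downstream, the score is three and the index is about 0.5. The neutral average is thus 0.25. In general, the neutral mean is 0.5 minus half the probability of a tie, which is a large shift with counts this sparse. Lopsided splits matter here because they make ties more frequent, and additional shuffles do not help.

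The index will therefore be systematically low and will overstate selection, even where none acts. Differences between transcripts will largely reflect indel number and split position, with short or indel-poor UTRs looking most constrained. Counting half of the ties restores a neutral mean of 0.5, and transcripts without indels should be excluded as uninformative. Individual values will still say little, so selection is better estimated by pooling counts across transcripts and comparing the result with the same within-transcript shuffles, ideally alongside uAUG-free UTRs matched for length, indel count and split position.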